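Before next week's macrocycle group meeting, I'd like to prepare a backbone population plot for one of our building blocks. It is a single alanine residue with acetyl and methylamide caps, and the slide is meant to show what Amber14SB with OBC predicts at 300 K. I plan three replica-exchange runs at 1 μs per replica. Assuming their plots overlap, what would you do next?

I would average them. Agreement between repeats is deceptive for small cyclic peptides, where ring closure ties torsions together and runs can share a non-native basin. Predicting those structures calls for mixing samplers and force fields. Your capped alanine has no ring, and replica exchange of that length samples its two backbone angles thoroughly. Any solvent bias is simply part of the model you are illustrating. Remove the usual equilibration period, combine the 300 K frames from your three runs, and put the φ/ψ histogram on the slide.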